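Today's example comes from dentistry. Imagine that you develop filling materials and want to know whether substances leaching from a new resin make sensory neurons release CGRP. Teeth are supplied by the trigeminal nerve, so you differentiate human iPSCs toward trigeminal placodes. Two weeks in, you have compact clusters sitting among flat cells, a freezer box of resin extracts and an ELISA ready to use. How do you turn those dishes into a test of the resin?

Most of you would collect the clusters and discard the rest. Yet the flat cells seem to tell the future neurons to keep making CGRP. Take them away and you get largely non-peptidergic nociceptors, so an irritating resin could look harmless simply because your neurons have almost no CGRP to release.

The decision that matters most, then, is to transfer the whole population. At about day 15, apply Accutase, follow the digestion by microscope, and gently break everything into single cells. Suspend them in medium supplemented with N2, vitamin A-free B27, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Have Matrigel-coated plates waiting, because that coating and forskolin together help survival. Multiply the growth area by 200,000 cells/cm². For a 1.9 cm² well, that gives 380,000 cells, though you should pilot densities on either side. Then grow them to day 55 or beyond, resisting any untested cleanup by sorting or antimitotics.

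How will you know it worked? Stain the mature cells for CGRP and a neuronal marker, since early staining cannot distinguish the fates. You want CGRP in the large majority of neurons, and responses to 10 µM capsaicin in roughly half. Lingering RUNX1 and RET with no CGRP mean that you made the other subtype.

Next, show that they secrete. Four hours in 80 mM KCl is your positive control. Give other wells inflammatory soup for 24 hours and divide their ELISA reading by the vehicle reading, looking for a severalfold increase. Check that 10 µM sumatriptan, started an hour ahead and left in, reduces it. Forskolin also drives release, so every well gets the same amount.

Only then should you add extracts. Support for this culture method is still thin, and resin testing needs its own validation, including extraction blanks and viability checks.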